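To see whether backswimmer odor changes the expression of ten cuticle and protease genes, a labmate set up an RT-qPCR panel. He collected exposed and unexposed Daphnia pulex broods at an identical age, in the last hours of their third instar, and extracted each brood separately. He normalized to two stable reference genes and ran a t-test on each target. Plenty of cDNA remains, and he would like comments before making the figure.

The panel needs two more assays, kkv and nvd1, before those tests can be interpreted. Both transcripts rise as an animal approaches its molt. Broods of identical age can be at different points in that approach, with larger consequences for expression than the odor has. Reference genes cannot correct this, so an excess of slower broods in one group could create or conceal a cuticle response.

Run both markers on every brood's leftover cDNA and express each as mean reference Cq minus marker Cq. Plot one against the other. If high and intermediate groups emerge, count the treatments in each and compare only where both have replicates, stating what was dropped. Take the first principal component of the two values as phase, and fit `ΔCq ~ phase + odor` for each target. Show adjusted and unadjusted estimates together. Should the treatments share no range of phase, new broods are needed.

Keep all ten targets, since a gene can follow molting and also respond to odor. Staging by qPCR is sensible but untested, so check that the two markers agree.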